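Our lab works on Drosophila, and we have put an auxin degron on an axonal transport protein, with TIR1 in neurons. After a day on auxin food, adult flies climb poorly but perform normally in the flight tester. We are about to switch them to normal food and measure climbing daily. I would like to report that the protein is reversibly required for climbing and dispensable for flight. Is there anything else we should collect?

You need flight data over time as well. A function far downstream of transport can outlast the protein, and changing the food does not instantly restore that protein. Your flies could regain climbing while losing flight.

Begin by keeping flies on auxin food and finding when each ability declines, sampling within the first day and for several days beyond. Arrange the starts so that ages match on test day. Worm timings will not supply these numbers, and whether your target behaves this way needs checking.

Then blot head extracts at intervals after the food switch. Flight is at risk if its onset comes after your one-day feed but before protein has returned. Rapid return would make this less of a concern.

Run both assays at the switch and after 24 and 48 hours, continuing if protein remains low. Include age-matched controls, plus untreated tagged flies with and without TIR1 to expose background degradation. Use the shortest feed that impairs climbing for your reversibility claim, and describe flight as unaffected only if it holds up through both sustained depletion and follow-up.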